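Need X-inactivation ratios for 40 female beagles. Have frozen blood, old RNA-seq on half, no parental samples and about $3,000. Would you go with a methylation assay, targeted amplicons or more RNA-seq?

I'd use targeted amplicon sequencing of blood cDNA, with matching genomic DNA, provided the blood yields usable RNA. You don't need parents to measure the degree of skew, only to say which parent's X is favoured.

1. Test extraction on three or four samples. PAXgene or Tempus tubes should be fine. For plain frozen EDTA blood, thaw directly in lysis reagent, since much of the RNA damage happens during thawing.

2. Use the old RNA-seq to choose 20 to 30 common SNPs in well-expressed X-linked genes, aiming for at least three informative genes per dog. Exclude the pseudoautosomal region, roughly the first 7 Mb, and known escape genes.

3. Design amplicons of 100 to 150 bp within single exons, so the same primers work on DNA and cDNA. Treat the RNA with DNase and include controls without reverse transcriptase.

4. Sequence DNA and duplicate cDNA preparations to at least 1,000 reads per site. The DNA identifies heterozygotes and measures allelic amplification bias. Use 100 ng or more of RNA per preparation if possible, because depth cannot compensate for too few starting molecules.

5. Take the median corrected major allele fraction across genes, and compare with the old RNA-seq, allowing for differences in age and tissue. Without phase, balanced dogs will read slightly above 50:50. Before trusting an RNA-seq ratio, run the same analysis on the two autosomes closest in size to the X. Leave that library out if either gives a folded estimate of 0.60 or more, since its X imbalance may not reflect inactivation.

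Allow roughly $600 for extraction, $1,200 for primers and library preparation, and $700 for a small sequencing run, leaving $500 for repeats. Get a quote before ordering.

If the RNA is poor, switch to the canine androgen receptor methylation assay, with overnight HpaII digestion, mock digests and a male control. It is cheaper, but genotype the repeats first, because many colony beagles may be homozygous.

More RNA-seq is worthwhile only if you also want expression data and the old libraries came from comparable blood. The remaining 20 dogs could consume your whole budget.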